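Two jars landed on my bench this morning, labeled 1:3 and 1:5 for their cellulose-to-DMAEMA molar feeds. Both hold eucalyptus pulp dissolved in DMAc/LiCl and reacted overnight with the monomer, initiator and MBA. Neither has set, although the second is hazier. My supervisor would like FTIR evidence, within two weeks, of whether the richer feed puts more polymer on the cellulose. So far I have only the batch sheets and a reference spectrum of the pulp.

A quick answer could favor the 1:5 jar merely because it made more microgel. That haze suggests crosslinked PDMAEMA beads, and quenching in water would embed them beyond the reach of any Soxhlet. They might contribute nine-tenths of the ester signal.

So water has to wait. Beads of 30 µm or so should sediment once I thin the liquid. From each jar I will take 5 mL, top it up to 25 mL with DMAc/LiCl, centrifuge ten minutes at 1,450 × g and filter at 10–16 µm. The filtrates can then be precipitated. I will also carry both pellets and a straight quench from each jar through the five-day soak, with water changes on days two and four, and through vacuum drying.

My comparison will rest on I(1724)/I(897) from the filtrates, with bead mass in its own column. The straight quenches will give each jar's overestimate. I need pellets free of the 897 cm⁻¹ cellulose band to trust the ranking, and even then I cannot claim to have shown covalent bonds.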